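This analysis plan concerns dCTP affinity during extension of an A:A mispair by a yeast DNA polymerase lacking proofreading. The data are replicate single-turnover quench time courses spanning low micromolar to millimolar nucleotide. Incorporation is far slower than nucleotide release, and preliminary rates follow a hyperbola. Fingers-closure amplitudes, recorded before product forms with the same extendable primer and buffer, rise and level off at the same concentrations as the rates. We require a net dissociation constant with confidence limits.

Closure and incorporation share one concentration dependence on the same primer. A rate midpoint can overstate net Kd when rates continue rising after the active site fills, possibly through activation by another nucleotide. Here, independently observed binding saturates together with the rate, so that concern does not apply.

We will therefore use the standard analysis. Each time course will be fitted to an exponential, and the rates to kobs = kpol[dCTP]/(Kd + [dCTP]). We will report the midpoint as the net Kd for this primer, with its confidence interval and no additional branch.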